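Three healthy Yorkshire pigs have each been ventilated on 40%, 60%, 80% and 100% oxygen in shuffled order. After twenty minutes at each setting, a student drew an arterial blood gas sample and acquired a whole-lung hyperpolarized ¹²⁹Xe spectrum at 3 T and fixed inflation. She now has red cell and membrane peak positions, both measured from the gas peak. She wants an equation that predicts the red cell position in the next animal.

Begin with what varies. Across these settings, hemoglobin remains almost saturated while arterial oxygen pressure P roughly doubles. Any function of saturation, including the rising human curve, therefore predicts a nearly constant shift. Yet the pig resonance appears to go on falling, so the model must use P and be fitted to pigs.

Write the red cell reading as R = r(P) + g and the membrane reading as M = m + g, where g is any gas reference offset and m stays near 197 ppm. Then R − M = r(P) − m. The offset cancels, so a shrinking separation indicates a real red cell response.

To first order, r(P) = r(180) − k × (P − 180). An expected fall of about 2 ppm over about 200 mmHg gives k ≈ 0.01, so r(P) ≈ 208.8 − 0.01 × (P − 180) between roughly 180 and 390 mmHg.

These constants are tentative and apply only to healthy pigs. She should refit them, check her intermediate settings for curvature, and test predictions by leaving out each animal in turn.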